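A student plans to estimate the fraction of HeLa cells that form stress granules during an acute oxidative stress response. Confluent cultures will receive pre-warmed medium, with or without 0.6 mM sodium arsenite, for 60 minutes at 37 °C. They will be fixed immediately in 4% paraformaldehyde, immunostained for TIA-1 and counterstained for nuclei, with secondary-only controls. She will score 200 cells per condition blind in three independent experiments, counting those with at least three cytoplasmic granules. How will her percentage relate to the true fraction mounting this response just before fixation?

I first want to know whether the stimulus puts cells near the scoring threshold, because that is where small errors would move the percentage. An hour of 0.6 mM arsenite is a strong stimulus for HeLa. It drives eIF2α phosphorylation, stalls translation initiation and typically produces many conspicuous granules per cell well within that time. Confluence could soften the response somewhat, but that would change the true fraction along with her count. Few responders should have only one or two granules.

Could granules appear or vanish between treatment and imaging? They are dynamic, but disassembly after arsenite removal takes tens of minutes or longer, whereas 4% paraformaldehyde immobilises them within minutes. Fixation can distort some condensates, but these are large, RNA-rich structures that survive it well. Immediate fixation and pre-warmed medium leave little room for a handling artefact, and the untreated cells would reveal one. Nor would I expect enough cells to detach within an hour to skew the population being scored.

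Then I wonder whether TIA-1 could mislead her. Much of it is nuclear, so bright nuclei might obscure nearby granules, and crowded cells can make it hard to assign a granule to its owner. To change the percentage, though, those errors would have to push many cells across the three-granule line. That is unlikely when responders usually have well over three and resting cells have diffuse cytoplasmic staining. TIA-1 is a core component of arsenite-induced granules, and the nuclear stain and secondary-only controls deal with the obvious false signals.

I expect her percentage to be close to the true fraction just before fixation, probably within a few points. As a rough expectation, that means around 90% or more of treated cells and a few percent at most of untreated cells. She can proceed as planned.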